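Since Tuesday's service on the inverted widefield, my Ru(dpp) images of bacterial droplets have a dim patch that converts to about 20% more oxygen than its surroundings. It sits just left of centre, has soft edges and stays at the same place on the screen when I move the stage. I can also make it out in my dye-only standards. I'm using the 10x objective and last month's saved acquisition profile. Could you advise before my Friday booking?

The patch is almost certainly an optical artefact, because it stays fixed on the screen and appears in your standards. Oxygen quenches Ru(dpp), so any local loss of light reads as extra oxygen. These are the causes I'd consider, likeliest first:

1. Dust or a smear reached a filter, lens or camera window during the service. The soft edges suggest something out of focus. Use a hand blower on accessible surfaces, and leave wet cleaning of filters or the camera to facility staff.
2. The lamp or light guide was disturbed, making the excitation uneven. It would need recentring or reseating.
3. Your saved profile applies an outdated flat-field correction. If turning the correction off removes the patch, you only need a new reference.

Try to get 20 minutes on the microscope before Friday. Image a uniform dye layer with corrections off, then a blank slide in brightfield through the same cube. A patch in both points to the imaging path, while one in fluorescence alone points to the excitation side. Next, swap the objective and cube one at a time to see whether either is responsible. If you suspect the camera, rotate it slightly, as dirt on its window will stay on the same pixels.

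After any cleaning or alignment, let the lamp warm up and take a new flat-field with your 10x objective and usual cube. Use the median of about 20 positions on the uniform dye, and collect dark frames at matching exposures. Subtract the dark from both sample and flat, then divide the sample by the normalised flat. Repeat your zero and air-saturated standards too, since the service may have changed the overall brightness. A corrected standard should be even to within a few percent.

If the patch survives, keep Friday's droplets outside it and call the engineer back. Before touching anything, though, save a flat-field with the patch present, because that should let you rescue the images taken since Tuesday.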